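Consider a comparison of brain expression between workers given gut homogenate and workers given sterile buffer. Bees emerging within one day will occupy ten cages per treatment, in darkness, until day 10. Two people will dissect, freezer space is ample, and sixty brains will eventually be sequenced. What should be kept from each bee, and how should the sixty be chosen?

The subjects are matched by the calendar alone. Maturation runs unevenly among individuals, so such groups may differ in stage, and discarding the tissues that reveal stage removes the independent means of checking.

By day 10, these cages will hold nurse-like and forager-like workers, whose brains differ far more than microbiota treatment makes them differ. Whichever group draws more forager-like bees will look more forager-like in expression, and the inoculum will get the blame.

Keep what is needed to classify every bee, and dissect a random surplus. Weigh body and gut, and score the hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed). Store the gutted thorax and abdomen at −80°C, neither washed nor homogenized. Assign states from cuticular hydrocarbons, using hive nurses and foragers as references and the glands and weights as support. Only then choose the sixty, balancing states across treatments. If treatment itself alters state, choose randomly and report both adjusted and unadjusted results.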